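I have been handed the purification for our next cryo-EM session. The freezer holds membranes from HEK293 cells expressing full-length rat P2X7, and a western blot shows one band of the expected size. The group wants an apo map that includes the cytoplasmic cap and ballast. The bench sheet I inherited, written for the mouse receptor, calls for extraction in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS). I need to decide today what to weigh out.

My first instinct is to follow the sheet. Would that cost me the cytoplasmic domains? It could with human P2X7, which needs about 17 mM CHS alongside 40 mM DDM. When that ortholog gets too little CHS, its extracellular and transmembrane regions reconstruct while the cytoplasmic density fades or disappears. But my construct is rat, even though it was made in human cells, and rat and mouse receptors do not need the increase. I will make up 40 mM DDM with 8 mM CHS as written.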